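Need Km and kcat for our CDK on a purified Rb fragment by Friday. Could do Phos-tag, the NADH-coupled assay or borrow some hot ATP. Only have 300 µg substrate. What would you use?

I'd borrow the hot ATP, provided you have an approved bench and a counter. It gives initial rates on very little protein. The coupled assay needs micromolar turnover and would eat your stock, while Phos-tag is awkward to quantify with Rb's multiple sites.

Run eight concentrations in twofold steps from 0.2 to 25 µM, in 20 µL reactions. Duplicates use about 2 nmol, or 40 µg of a 20 kDa fragment, leaving enough for a pilot and repeat. Use 50 mM HEPES pH 7.5, 10 mM MgCl2, 1 mM DTT, 0.1 mg/mL BSA and 0.5 to 1 mM ATP, with 2 to 5 µCi of gamma-labelled ATP per reaction. Start near 2 nM CDK and take a 2, 5 and 10 minute pilot, keeping substrate use under about 10%.

Spot on phosphocellulose and wash in 75 mM phosphoric acid, or count gel bands if the fragment binds poorly. Include no-enzyme and no-substrate blanks, and count an unwashed aliquot to convert counts to moles.

Fit directly to Michaelis-Menten, extending the range if it hasn't saturated. Report apparent constants, since kcat counts phosphates across all sites and assumes fully active enzyme.

If isotope access would delay you, run the coupled assay at 30 µL in a 384-well plate, subtracting the rate without Rb.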